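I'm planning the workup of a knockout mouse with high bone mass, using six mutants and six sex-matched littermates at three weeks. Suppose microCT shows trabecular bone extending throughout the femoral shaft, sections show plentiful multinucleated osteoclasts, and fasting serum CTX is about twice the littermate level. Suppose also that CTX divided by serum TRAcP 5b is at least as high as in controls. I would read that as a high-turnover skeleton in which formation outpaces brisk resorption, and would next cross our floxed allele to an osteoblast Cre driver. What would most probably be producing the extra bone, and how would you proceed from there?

Doubled CTX, plentiful osteoclasts and a preserved ratio to TRAcP 5b would conventionally mean that resorption works and formation must be excessive. That can happen, for example with strong PTH receptor signaling in osteoblasts. Fasting and matched littermates also make feeding and age poor explanations for the difference.

But the anatomy gives me pause. By three weeks, osteoclasts should have cleared a marrow cavity through the femoral shaft. Trabeculae persisting along its length, amid abundant osteoclasts, are the characteristic picture of osteopetrosis in which the cells form but resorb poorly, as with defective acidification or ruffled borders.

Could resorption be failing while CTX doubles? I think so. Serum CTX reflects collagen fragments released throughout the body, and their clearance. A skeleton packed with trabeculae offers far more surface, so feeble degradation at each site could add up, and collagen breakdown outside normal acidified resorption pits might contribute. Your ratio is meant to correct for osteoclast number, and it does count somewhat against a defect. However, it assumes that CTX comes from productive resorption and that TRAcP tracks cell number faithfully, and neither is secure in such an abnormal, rapidly growing skeleton. I trust the uncleared shaft more.

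The two explanations predict different tissue. Unresorbed primary spongiosa retains calcified cartilage cores, whereas bone newly laid down in the marrow should largely lack them. I would therefore stain your existing sections with safranin O or toluidine blue and look deep in the diaphysis. I would also grow mutant and control osteoclasts from spleen on bone slices and measure pit formation per cell.

My expectation, with moderate confidence, is that defective osteoclast resorption is producing the extra bone despite the CTX. Hold the osteoblast cross for those two results. Retained cartilage with poor pits would direct you to an osteoclast lineage Cre, while normal pits would justify looking at the osteoblast lineage, especially if cartilage cores are absent.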